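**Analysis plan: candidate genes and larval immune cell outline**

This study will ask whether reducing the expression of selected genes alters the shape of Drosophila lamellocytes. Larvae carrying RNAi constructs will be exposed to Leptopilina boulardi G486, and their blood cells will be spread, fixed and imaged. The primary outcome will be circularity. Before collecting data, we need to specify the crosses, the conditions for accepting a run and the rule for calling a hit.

**Controls.** The positive control will be frl RNAi (VDRC 34412), and the negative control will be luciferase RNAi (BDSC 31603). Knockdown of frl, Rac2 or Cdc42 makes lamellocytes stellate and lowers their circularity. WAVE and Arp2/3 will play no part in accepting runs. Their knockdown deforms plasmatocytes but leaves lamellocytes looking normal, even though WAVE is depleted, so these controls would lead us to reject valid data.

**Driver.** All crosses will use Tep4-Gal4 (BDSC 76750). Although usually regarded as a progenitor driver, it is active in lamellocytes, where its RNAi largely removes Frl and WAVE. Drivers such as atilla-Gal4 or msn-Gal4 might perform as well, but we are choosing one whose knockdown is established.

**Procedure.**

1. We will set crosses at 25°C, with at least two RNAi lines per gene.
2. After 48 hours, we will remove the parents and add 5–8 female and 3–5 male wasps for two days.
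3. Wandering third-instar larvae with melanized injection sites will be bled into Schneider's medium with 10% FBS.
4. Cells will spread for one hour at 25°C on coverslips coated with 0.5 mg/ml concanavalin A.
5. Samples will be fixed for 15 minutes in 4% paraformaldehyde, rinsed briefly in PBS with 0.1% Triton X-100 and washed three times in PBS.
6. We will apply anti-Atilla (1:100) for two hours, then secondary antibody (1:1000) and phalloidin (1:100) for one hour, staining for the target protein where possible.
7. We will calculate 4π × area/perimeter² for Atilla-positive cells and take a mean for each of three biological replicates.

**Decisions.** A run will be accepted when its frl cells are stellate and less circular than its luciferase cells. Within accepted runs, a gene will count as a hit when at least two of its lines shift circularity from the luciferase value in the same direction in all three replicates.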